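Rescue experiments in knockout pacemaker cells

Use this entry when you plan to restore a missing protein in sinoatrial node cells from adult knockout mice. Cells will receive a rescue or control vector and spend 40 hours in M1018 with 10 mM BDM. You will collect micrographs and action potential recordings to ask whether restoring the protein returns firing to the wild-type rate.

Simply patching the best-looking cells risks testing rescue in an unrepresentative few, as the rest shorten and round up in BDM.

1. Compare BDM with 20 µM (S)-nitro-blebbistatin on split isolations. The latter preserves length and shape, but experience varies by lab.
2. Score whole, random fields at 0 and 40 hours for midline length, cell count and percentage elongated among all cells. This exposes rounding and detachment.
3. Keep BDM only if it preserves cells well and equally, and confirm function. Otherwise, or without a comparison, choose (S)-nitro-blebbistatin.
4. Wash before recording, so that you measure rescue without the drug.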